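Dear Tomas,

An immunologist would naturally assume that one protein fragment can't affect how many MHC display molecules a cell carries. Yet rapidly destroying an abundant protein can raise the total of the variant displaying its fragment, probably because fragments are in short supply. Dividing by that total conceals part of the fragment's rise.

A microbiologist puts similar faith in the reference promoter J23101. But the activated regulator LuxR can suppress it, by means still unknown, so other promoters appear stronger. Each has trusted a benchmark that the treatment moves, which brings me to your project.

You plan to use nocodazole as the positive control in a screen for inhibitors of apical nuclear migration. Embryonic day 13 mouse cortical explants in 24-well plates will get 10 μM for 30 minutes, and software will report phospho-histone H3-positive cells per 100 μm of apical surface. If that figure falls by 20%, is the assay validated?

The mitoses are your fragment signal, and apical length is your MHC total: it can rise and drag the ratio down. The reason here is mechanical. Nocodazole can thin the wall and extend its surface 1.2–1.3-fold, enough to explain your whole decrease. You might be validating a screen for tissue flattening.

The microbiologist can withhold inducer from a separate reference culture, but your benchmark is inseparable from your sample, so you must measure its change. Experience differs between labs, which is another reason to check. Image explants before and after dosing, and follow the apical contour between the same landmarks. Divide the treated length ratio by the vehicle ratio, and multiply treated density by the answer. Consider nocodazole as a migration control only if a clear deficit remains.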